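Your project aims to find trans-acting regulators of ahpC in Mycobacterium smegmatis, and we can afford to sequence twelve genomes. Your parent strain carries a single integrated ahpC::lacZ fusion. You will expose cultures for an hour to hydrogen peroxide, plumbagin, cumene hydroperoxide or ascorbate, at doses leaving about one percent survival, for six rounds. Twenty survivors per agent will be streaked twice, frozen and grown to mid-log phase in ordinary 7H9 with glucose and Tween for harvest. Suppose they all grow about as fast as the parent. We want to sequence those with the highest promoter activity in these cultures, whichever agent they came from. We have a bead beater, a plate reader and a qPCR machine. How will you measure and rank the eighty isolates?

Start with what reaches the harvest flask. Each isolate has survived six rounds of oxidant, but has then been streaked twice, frozen and regrown in ordinary medium. We are therefore measuring a heritable difference in unstressed expression.

Could the selecting agents distort a LacZ assay? Peroxides can damage enzymes, plumbagin is coloured, and ascorbate can drive metal-dependent oxidation. These would matter in treated cultures, but the chemicals and damaged proteins will have been diluted away over many generations. Oxidants also cause mutations, so an isolate could carry an altered reporter. That should be uncommon, because survival gives no obvious reward for changing lacZ, although it deserves attention among the winners.

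Next consider the growth conditions. Slow growth can let a stable enzyme accumulate, but these isolates grow at similar rates. Glucose and Tween affect physiology, yet every culture receives both. Selection may have changed the envelope, however, altering clumping and substrate entry. That makes whole-cell activity divided by optical density unattractive. Bead beating removes the permeability barrier, and dividing by soluble protein largely corrects for uneven breakage.

The beads also generate heat, so we should use short, chilled bursts. Washing the pellets removes medium that could disturb the protein assay, and following a reaction rate removes any constant background from pigment. Nothing here justifies replacing a simple enzyme measurement with eighty RNA preparations, whose results would also depend on transcript stability.

I would grow three independent cultures per isolate, measure initial ONPG hydrolysis rates in cleared lysates on the plate reader, and divide by protein. Rank all eighty together by mean specific activity relative to the parent on the same plate. Before sequencing the top twelve, check their native ahpC transcript by reverse transcription qPCR, replacing any showing no increase with the next in line, since a trans-acting change should affect both promoters. I am fairly confident that this ranking will identify the right candidates.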